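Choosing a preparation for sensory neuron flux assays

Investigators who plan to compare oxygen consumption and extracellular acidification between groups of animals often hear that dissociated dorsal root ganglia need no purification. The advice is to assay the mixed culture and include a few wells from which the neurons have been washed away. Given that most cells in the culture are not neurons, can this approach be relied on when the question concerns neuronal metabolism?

Without such a control, investigators tend to judge by cell numbers, and may purify needlessly or dismiss a neuronal change as glial. Numbers mislead in adult rat cultures kept overnight with cytosine arabinoside. Only about one cell in ten is a neuron, but wells that have lost most neurons show little acidification and little oxygen consumption.

Under those conditions the mixed culture is a serviceable preparation, which is not to say that it outperforms purified neurons. The control gives an approximation, since glia left alone may do less than they would beside neurons. With another species, age or ganglion, a longer culture, or no antimitotic, the balance could shift and should be measured before it is relied on.

The procedure has five steps.

1. Plate sister wells from every experimental group. Treatment can conceivably change glial metabolism with no change in cell proportions, so control animals alone are insufficient.

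2. Shortly after plating, wash a few wells per group repeatedly with medium. Most neurons detach, as their hold on plastic is weaker than that of the other cells.

3. On the next day, measure both rates with washed and mixed wells on the same plate.

4. Count neurons by NeuN staining and total nuclei by DAPI. The difference is the non-neuronal count.

5. For each rate, compute the non-neuronal share as (W × Nm/Nw)/M. Here W and M are the washed and mixed rates, and Nw and Nm are the corresponding non-neuronal counts. The scaling corrects for supporting cells lost during washing.

Compare groups using rates normalized to total nuclei, and verify that they contain similar proportions of neurons. When neurons dominate the signal, a culture with 8% neurons reads about a fifth lower than an otherwise identical one with 10%.

Finally, weigh the share against the effect under study. When it could explain the effect, attempt enrichment or report mixed-culture data. When it is too small to do so, proceed with the mixed culture.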